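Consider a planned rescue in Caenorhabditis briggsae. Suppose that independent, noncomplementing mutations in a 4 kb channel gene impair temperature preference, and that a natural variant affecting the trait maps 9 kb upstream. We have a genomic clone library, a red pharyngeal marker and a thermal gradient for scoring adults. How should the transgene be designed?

The only guide to this gene's regulatory extent is a difference between strains. Such evidence is silent about sequences that are the same in both, however essential they are. A construct running from the upstream variant to the end of the gene could therefore lack something on either side, and its failure might get the correct gene dismissed.

A mapped interval does not set the limits of a rescuing fragment. At C. elegans exp-1, behavioral rescue comes with about 70 kb and not with single fosmids, probably because of remote enhancers or protection from silencing. That is one locus in another species, so treat it as a suspicion to test. Begin with overlapping clones reaching 25–40 kb on each side, trying about 10 ng/µL each with the marker. Compare them with each clone alone and the marker alone, in three lines per mixture. If the long span matters, only the combination should rescue. Then shorten each end in turn.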